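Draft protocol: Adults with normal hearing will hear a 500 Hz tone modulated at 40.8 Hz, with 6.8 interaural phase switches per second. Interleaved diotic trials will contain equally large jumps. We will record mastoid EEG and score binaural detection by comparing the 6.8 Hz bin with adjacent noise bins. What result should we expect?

Comments: One stimulus rate is a multiple of the other, and responses that share a frequency are measured as one. Likewise, inactive heavy-chain dimers are counted as antibody Fab fragments because their sizes agree. Here the sixth switching harmonic may well inflate the 40.8 Hz envelope response, which is why modulation near 80 Hz is preferred when that response checks quality across conditions.

To mislead you, however, the shared bin must enter the decision. Your score uses only 6.8 Hz and its neighbours, which an overlap at 40.8 Hz cannot change. Expect a peak in most listeners with switching, and little or none in diotic trials. Proceed as drafted.

1. Keep both rates.
2. Cut five-second epochs and reject artifacts.
3. Average the complex spectra for each condition.
4. Test the 6.8 Hz bin against its neighbours.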